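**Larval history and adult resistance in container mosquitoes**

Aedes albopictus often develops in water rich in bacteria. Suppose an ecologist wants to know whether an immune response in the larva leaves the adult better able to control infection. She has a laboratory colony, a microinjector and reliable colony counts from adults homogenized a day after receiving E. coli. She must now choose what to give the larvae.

Live bacteria should be her principal treatment. A killed suspension looks tidier because no infection reaches the adult, yet it can remove the very effect being sought. In Anopheles gambiae, heat-killed E. coli offers essentially no protection, whereas live cells or undegradable beads reduce adult loads by more than half. The stimulus seems to need to outlast metamorphosis.

As a starting dose, inject early fourth instars with about 34,000 colony-forming units of tetracycline-sensitive E. coli in 69 nL, confirmed by plating. Rear untreated, sterile LB, heat-killed and bead groups alongside them. The beads (1 µm, carboxylate-modified, 0.2% solids in PBS) supply a lasting stimulus that cannot infect.

Challenge five-day-old adults with tetracycline-resistant E. coli and plate individuals on tetracycline 24 hours later, comparing treatments within each sex. Plate unchallenged adults without antibiotic. If larval bacteria remain, describe any protection as transstadial immune activation rather than priming.

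Support for persistence is limited, and Aedes may respond differently. Protection by beads and live cells, but not killed cells, would favor it in her colony.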